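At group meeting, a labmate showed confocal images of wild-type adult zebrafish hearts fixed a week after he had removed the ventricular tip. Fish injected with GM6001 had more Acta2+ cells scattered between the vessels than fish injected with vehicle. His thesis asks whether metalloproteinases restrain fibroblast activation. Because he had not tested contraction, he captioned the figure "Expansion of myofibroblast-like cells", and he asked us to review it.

The caption sounds cautious, but it still suggests a fibroblast identity. In resected zebrafish hearts, the interstitial Acta2+ cells that accumulate with GM6001 have been found to lack a col1a2 fibroblast reporter. During normal regeneration, meanwhile, fibroblasts turn on postnb and fn1a/b while acta2 shows no detectable rise. He should write "more interstitial Acta2+ cells of undetermined identity" and explain why this does not establish activation.

To answer his thesis question, he needs col1a2 reporter hearts labelled for Acta2, nuclei and fli1a, the last to distinguish endocardium. He should compare uninjured fish with both injection groups on days three and seven. Vessel walls serve as a staining control but stay out of the count. After classifying about 650 cells per heart by reporter and Acta2 status, he should divide double-positives by all Acta2+ cells, expecting almost no overlap. That expectation rests on a single reporter, so a second marker should confirm it. Fibroblast numbers and their postnb and fn1a/b expression will then tell him whether activation changed.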